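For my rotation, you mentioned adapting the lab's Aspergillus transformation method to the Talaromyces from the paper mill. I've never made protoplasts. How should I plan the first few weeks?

Aim for healthy protoplasts first. In week one, run the Aspergillus method alongside someone experienced, so you learn what a good prep looks like. Meanwhile, freeze Talaromyces spores, start a kill curve on regeneration medium, and confirm the species and safety approval before culturing at scale.

In week two, compare Talaromyces germlings grown for about 12, 18 and 24 hours, using our usual enzyme mix and checking digestion every 30 minutes. Aim for 10 million protoplasts, pipette gently, and confirm that they burst in water and regenerate on stabilised medium. If yields are poor, try younger cultures before more enzyme.

In weeks three and four, transform with 5 µg of a proven plasmid, including Aspergillus and no-DNA controls with and without drug. Start fresh spore plates weekly so you're never waiting.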